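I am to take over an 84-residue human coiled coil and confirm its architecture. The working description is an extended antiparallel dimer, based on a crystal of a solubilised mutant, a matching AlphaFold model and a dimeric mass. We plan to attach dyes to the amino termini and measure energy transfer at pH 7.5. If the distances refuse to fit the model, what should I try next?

I could move the dyes, but that assumes the model is secure because three things support it. Are they really three? When checks have a blind spot in common, their agreement raises confidence much more than it raises accuracy. I think of winners from a mutant library that all carry one useless substitution, possibly because a bottleneck made their common ancestor abundant before selection began.

Here the crystal and AlphaFold may have made the same choice among helix packings, probably because there is little energy between them. The mass merely counts chains. If each chain turns back on itself, I would have a four-helix dimer about half as long, and I might discard honest dye measurements for contradicting it.

So my next experiment is size-exclusion-coupled small-angle X-ray scattering (SEC-SAXS), since none of the existing evidence establishes shape in solution. First I will measure wild-type and mutant masses across a tenfold concentration range, as solubilising changes can alter assembly. Then I will collect scattering where one species dominates. For the rod, I expect a maximum length near 125 Å and a cross-sectional radius of 8–9 Å. If the wild type gives nearer 65 Å and 10–14 Å, I will build paired hairpins and compare both models against the full curve.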